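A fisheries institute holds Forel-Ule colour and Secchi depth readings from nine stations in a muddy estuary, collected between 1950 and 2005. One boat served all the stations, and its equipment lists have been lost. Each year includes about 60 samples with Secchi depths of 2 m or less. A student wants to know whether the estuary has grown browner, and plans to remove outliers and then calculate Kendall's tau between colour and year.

**Question 1. How could this plan find browning in water that never changed?**

The scale combines the Forel set (1-11) and the Ule set (12-21). A crew carrying only the first must log class 16 water as 11 or less, or leave a blank. Adding the second set then creates an upward step, and a clean step halfway through a record can alone give a tau near 0.5. The capped values look valid, while an outlier filter may discard the few correct early readings.

**Question 2. How can the student detect this without equipment lists?**

Before screening outliers, she should check for separate numbering of the Ule set, convert any such entries, and set values outside 1-21 to missing. Pooling the boat's stations, she plots yearly class counts and tabulates each year's maximum and shares of blanks, 11s and readings of at least 12. She repeats this for Secchi depths of 2 m or less, adjusting that rough cutoff to where Ule classes are common in known full-scale years.

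The key comparison is with the expected Ule count, n × p, where n is the year's number of turbid samples and p is the share of comparable samples reaching 12 in full-scale years. If p were 0.5, she would expect 60 × 0.5 = 30. Finding almost none would mark the year as probably capped, especially with extra blanks or a pile-up at 11. Comparable samples matter because green blooms can be turbid yet stay below 12.

**Question 3. What should she do if early years look capped?**

She should test only from when Ule classes appear consistently, since an isolated high reading may reflect occasional use. She excludes capped periods entirely, as removing only turbid rows would favour clear water. If too few years remain, she analyses Secchi depth instead, noting that whole-metre readings can conceal change.

Because the cap is inferred, she checks it by comparing periods at matched Secchi depth, station and season. A ceiling that rises everywhere together without a transparency change suggests equipment. Finally, she reports how exclusion alters the trend.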